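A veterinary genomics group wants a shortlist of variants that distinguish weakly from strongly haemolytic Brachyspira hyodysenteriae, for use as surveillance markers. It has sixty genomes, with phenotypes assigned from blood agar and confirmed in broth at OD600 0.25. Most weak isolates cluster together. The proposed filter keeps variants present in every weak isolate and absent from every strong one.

Suppose a variant marks all n truly weak isolates. Add one strong isolate to their group, and its frequency becomes n/(n + 1). The filter now rejects it. The shortlist therefore depends on every weak label.

Such an error can arise because strains develop activity at different densities. An isolate that is weak on agar and at 0.25 can equal the reference at 0.55. How often is unknown, but once is enough.

It follows that weak candidates need testing at both densities before filtering. Start with those outside the cluster, alongside one member. Assay supernatants from independent cultures on washed sheep erythrocytes, with matched strong and weak controls, diluting if saturated. Express absorbances as 100 × (sample − broth)/(detergent − broth), and compare with the reference per density, correcting for multiple tests.

Retain "weak" only for clear deficits at both harvests, sampling later if activity is rising. Isolates that catch up become strong and are flagged as density dependent. Relabelling from genotype would make the association circular.

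Then run the filter with and without flagged isolates. Surviving variants may still merely mark shared ancestry.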